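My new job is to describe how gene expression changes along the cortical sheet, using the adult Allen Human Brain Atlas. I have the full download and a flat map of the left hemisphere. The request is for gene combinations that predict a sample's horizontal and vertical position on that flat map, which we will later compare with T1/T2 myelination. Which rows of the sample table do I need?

I'd normally keep everything. When partial least squares predicts three-dimensional coordinates in this atlas, fitting on the whole brain gives gradients that explain cortical myelination better than fitting on cortex alone.

Here, though, my responses are flat-map positions. Samples from the brainstem, cerebellum and deep nuclei have no place on that sheet, so they have no response values to fit.

I'll take the left cortical samples, assign their two flat-map coordinates, and fit with expression as the predictors. Then I'll average scores and T1/T2 in matching parcels and regress T1/T2 on the gradients together.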